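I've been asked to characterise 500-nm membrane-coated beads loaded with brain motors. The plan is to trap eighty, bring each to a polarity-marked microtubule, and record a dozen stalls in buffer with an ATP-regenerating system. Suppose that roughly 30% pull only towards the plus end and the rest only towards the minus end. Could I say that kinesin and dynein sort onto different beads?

Running out of ATP would be the usual fear, but the regenerating system covers that.

What bothers me is that each dozen samples one configuration. Replication within a configuration leaves out variation between configurations, so a classification looks firmer than it is. The same problem arises in simulation: rerunning one protein can make a model of atomic forces seem clearly best, although another protein may favour its rival.

For me, the single protein is the patch facing the microtubule. Engaged motors and the nearby glass probably keep that patch in place, and I can't trust membrane diffusion to bring the other motors into action. Eighty beads that all carry both could produce exactly this split. I'd be reporting sorting that didn't exist.

So a dozen one-way stalls give me one trial, and identify only the motors engaged in that orientation. I'll lift each bead away from the surface, cut the trap briefly, watch it tumble, and bring it back to the same microtubule. True sorting predicts no reversals. If all carry both, about 2 × 0.3 × 0.7, or 42%, should reverse. For individual labels, I'll allow nine independent, active placements, which puts misses below 5%.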